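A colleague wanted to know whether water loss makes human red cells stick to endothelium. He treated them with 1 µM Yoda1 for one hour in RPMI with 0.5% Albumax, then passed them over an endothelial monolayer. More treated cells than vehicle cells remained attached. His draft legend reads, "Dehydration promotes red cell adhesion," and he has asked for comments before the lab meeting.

Red cells in RPMI/Albumax need about 6 hours with 1 µM Yoda1 to become measurably dehydrated. The same dose acts within 30 minutes in saline with 2 mM calcium, but that timing does not transfer. His one-hour cells probably had nearly normal water content, so the legend is unsupported. Calcium entry and shape change occur within minutes and remain candidate explanations.

I would ask him to measure adhesion and osmotic fragility together at 0.5, 3, 6 and 24 hours, against donor-matched vehicle. He should include a 30-minute treatment in the calcium-containing saline as a positive control. For each pair, he should subtract the vehicle's half-lysis tonicity from the treated value, expecting roughly zero through 3 hours and negative values later. Wet and dry pellet weights, corrected for trapped medium, can confirm water loss.

Direct measurement matters because the onset is not firmly established and small early changes are possible. If adhesion rises before hydration falls, he should pursue other causes. For now, the legend should read, "Yoda1 treatment increases adhesion."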